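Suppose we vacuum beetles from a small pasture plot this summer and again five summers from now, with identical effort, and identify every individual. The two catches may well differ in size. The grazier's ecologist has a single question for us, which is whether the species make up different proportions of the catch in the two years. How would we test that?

Pool the beetles, deal them back into two years at the observed totals, and calculate a dissimilarity between the species proportions. Repeat this many times.

You may remember that such shuffling misleads when it is subtracted from biomass change as noise, since the fixed totals preserve any overall decline. But look at today's question. It concerns only proportions, so holding the totals fixed is just what we want. Take the fraction of shuffles at least as dissimilar as the real pair as your p-value, and conclude that relative abundances differ if it is small.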